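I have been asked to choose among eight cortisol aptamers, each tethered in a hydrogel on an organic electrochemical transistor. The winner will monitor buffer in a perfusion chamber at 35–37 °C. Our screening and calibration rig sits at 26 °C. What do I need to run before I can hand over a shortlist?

Ordinarily I would screen once and drop the nonresponders, but that could lose a good candidate. In these gels, an aptamer can be silent at 26 °C while still binding in solution, yet respond in opposite directions when cooled and warmed. Blanks won't reveal this. I need the response's sign and size at 26, 35, 36 and 37 °C, using a near-saturating dose and, since affinity shifts too, a mid-range one. Where sign or size changes, I'll see whether holding a responsive chamber temperature and calibrating there works before rejecting anything.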